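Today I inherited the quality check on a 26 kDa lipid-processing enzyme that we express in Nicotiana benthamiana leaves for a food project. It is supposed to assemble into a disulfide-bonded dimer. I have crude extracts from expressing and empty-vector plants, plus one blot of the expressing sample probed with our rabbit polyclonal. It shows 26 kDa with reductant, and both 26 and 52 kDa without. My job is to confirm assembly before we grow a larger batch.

Twice 26 is 52, but that is also where Rubisco's big subunit sits, and crude leaf extract is full of it. Unreduced, it can draw nonspecific signal that disappears on reduction, just like my hoped-for dimer. I should assume Rubisco first. I will rerun both extracts without reductant at equal loading and match the signal against a protein stain. A band in the empty-vector lane means background, possibly hiding real dimer, in which case I will deplete Rubisco and blot again. I have little evidence on how widely antibodies do this, so assembly stays unconfirmed until I have checked ours.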